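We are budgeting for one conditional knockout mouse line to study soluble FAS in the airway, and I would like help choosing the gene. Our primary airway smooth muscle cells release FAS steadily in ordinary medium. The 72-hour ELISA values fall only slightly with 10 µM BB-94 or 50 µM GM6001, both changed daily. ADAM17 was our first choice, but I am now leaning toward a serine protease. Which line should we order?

Knock down ADAM17 stably in your cells before ordering any mice. Constitutive release over days can continue through high, renewed doses of these drugs while still depending on ADAM17, so you could be abandoning the correct gene. The evidence for this is narrow and the cause unknown, which is why your own cells must decide.

1. Prepare two independent lentiviral ADAM17 shRNAs, plus untransduced, empty-vector and non-targeting controls. Transient siRNA may not last long enough.
2. Start at one infectious unit per cell with magnet-assisted transduction. After 48 hours, select for 48 hours in about 1.2 µg/ml puromycin, adjusted by kill curve. Allow another 48 hours for recovery.
3. Collect fresh medium over 72 hours. Blot for ADAM17 at the start and finish, taking care over neighboring nonspecific bands.
4. Measure FAS in the medium by ELISA and divide by cell number. Cellular FAS is no substitute, because it may not rise when shedding falls. Calculate 1 − (knockdown ÷ non-targeting control) across at least three biological replicates and two isolates.
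5. In parallel, express TIMP-1, TIMP-2 and TIMP-3 from separate adenoviral vectors, against an empty one. An effect confined to TIMP-3 supports ADAM17, although TIMP-3 inhibits other proteases too.
6. Titrate those vectors while measuring caspase-3 activity. At a few hundred infectious units per cell, TIMP-3 can kill smooth muscle cells within two to three days, and ADAM17 depletion may make them more sensitive.

If both shRNAs lower soluble FAS, ADAM17 remains a sound choice for the mouse, although you will not have proved direct cleavage. Look elsewhere only if strong depletion leaves release unchanged, with a confidence interval excluding a meaningful decrease. No response to active TIMP-3 would reinforce that decision. If depletion is poor or the shRNAs disagree, hold the order and repeat with better hairpins.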